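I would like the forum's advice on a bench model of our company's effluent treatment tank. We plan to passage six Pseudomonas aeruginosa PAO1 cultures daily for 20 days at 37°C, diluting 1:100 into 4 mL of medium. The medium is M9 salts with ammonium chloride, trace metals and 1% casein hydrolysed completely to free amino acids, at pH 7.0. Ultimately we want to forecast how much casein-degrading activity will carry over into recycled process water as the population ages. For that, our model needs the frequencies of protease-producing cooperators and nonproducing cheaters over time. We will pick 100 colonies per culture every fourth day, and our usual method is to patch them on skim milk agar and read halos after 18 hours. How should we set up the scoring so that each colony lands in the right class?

Skim milk halos normally distinguish protease producers from nonproducers well. Slow growth could mimic a negative, and a neighbour's halo could mimic a positive, but both are usually apparent on the plate. The harder issue is whether a correctly scored negative is a cheater.

A cheater benefits from a product that others pay to make. Here the casein is already completely hydrolysed to free amino acids, so secreted protease has essentially no supplied substrate from which to release food. Protein from lysed cells is unlikely to matter much beside 1% amino acids renewed daily. Producers therefore provide no evident nutritional service through protease, and no halo threshold can establish cooperation or cheating in this medium.

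Could nonproducers still spread? They could, because lasR mutants may avoid the cost of quorum-controlled products or grow better on some amino acids. A rising curve of halo-negative colonies could then look just like cheater invasion while reflecting ordinary adaptation. Exploitation of other shared products is possible, but milk plates would not demonstrate it.

The distinction affects the forecast. Where growth depends on digesting intact casein, nonproducers need producers, which can lead to coexistence or population collapse. On free amino acids, producers could disappear with little penalty. Frequencies from this medium therefore risk misrepresenting a tank that receives intact protein. A halo also shows capacity on milk agar, rather than how much enzyme reaches the water.

The recommended scoring is to keep the 18-hour patch assay but label the classes protease-positive and protease-negative, without fitting them as cooperators and cheaters. Include ancestral PAO1 and a known protease-deficient control on each plate to anchor the calls, and measure casein-degrading activity in cell-free supernatant at each sampling, since that is the quantity being forecast. Some rise in negatives is plausible, though its extent is uncertain. Confidence is high that such a rise, in this medium, would not demonstrate cheating on casein digestion.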